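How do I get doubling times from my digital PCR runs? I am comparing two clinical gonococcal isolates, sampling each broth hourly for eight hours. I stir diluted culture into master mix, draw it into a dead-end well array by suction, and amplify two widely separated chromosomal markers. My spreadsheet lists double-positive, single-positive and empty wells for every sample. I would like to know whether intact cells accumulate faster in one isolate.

Secure the cell counts before fitting anything. Gonococci can break open in master mix, and their fragmented DNA then lands in separate wells. If the fraction lost changes with culture age, your slopes will be wrong. Faster pipetting merely reduces the contact time, and your spreadsheet cannot separate this damage from natural autolysis.

Repeat the time course with the bacteria confined before any reagent reaches them. Dilute each sample in fresh Graver-Wade medium to give about 0.1 cells per well, and partly fill the array with that alone. Follow with PCR mix concentrated enough to finish near 1x, then oil straight away. Begin cycling with 10 minutes at 95°C.

Calculate cells per well as ln[q0/(qA × qB)], where qA and qB are the fractions negative for each marker and q0 is the fraction negative for both. Multiply by well count and dilution factor, and divide by the suspension volume in those wells. Plot the natural log of concentration against time. Doubling time is ln(2) divided by the exponential-phase slope.

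The size of your earlier bias is unknown, so include premixed aliquots at early and late times.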